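When you overexpress a transporter to mimic a cell line that makes it naturally, an equally strong Western blot band may not deliver the same activity. This appears to happen with the cystine transporter SLC7A11 in cultured human cancer cells: a low-expressing line given tagged SLC7A11 can need more of the protein than a naturally moderate line to reach similar cystine uptake. The trap is that, among unmodified lines, SLC7A11 abundance broadly tracks uptake, so matching bands looks reasonable. Carrying that calibration over to engineered cells can leave them short of the intended activity, or lead you to discard the right line because its band looks too strong. A possible reason is that added SLC7A11 competes with other transporters for SLC3A2, a partner protein it needs to reach the cell surface, although the tag or differences between host lines could also explain the gap. Matching by measured uptake is workable whichever is responsible.

1. Set your target from the uptake of the natural line you want to mimic, relative to your low-expressing parental cells. As a rough guide, naturally moderate lines take up two to five times as much cystine as low lines, and high lines about ten times as much. A workable assay uses medium containing 5 µM cystine and 0.04 µCi of [14C]cystine in 12-well plates. Use unstressed cells, since hydrogen peroxide raises uptake, and confirm specificity with the SLC7A11 inhibitor erastin.

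2. Generate more than one expression level, including one whose band is stronger than the reference band.

3. To check for the mismatch, compare engineered and reference cells side by side, dividing uptake per microgram of lysate protein by the loading-normalised SLC7A11 signal from one unsaturated blot. A reproducibly lower ratio in the engineered cells indicates that band matching would undershoot.

4. Select and label lines by uptake, even if the matching line has a stronger band. The level matters because it can reverse a conclusion. Under 1 mM hydrogen peroxide, overexpression giving about five times the parental uptake protects cells, whereas about nine times sharply increases death.

The mismatch concerns C-terminally tagged SLC7A11 matched to moderate natural uptake. Its size isn't established, nor is whether it extends to high uptake, untagged constructs, host lines in general or other transporters. A blot remains a reasonable rough guide for ranking unmodified lines. For engineered lines, match by uptake by default, and be prepared to accept a stronger band than the natural reference shows.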